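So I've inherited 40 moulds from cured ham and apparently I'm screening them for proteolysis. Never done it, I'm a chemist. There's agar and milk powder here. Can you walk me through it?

You'll grow each mould on cloudy milk agar and look for clearing where it digests the casein. Allow about a week, plus another to regrow old cultures on malt extract or potato dextrose agar.

Ham moulds are mostly Penicillium and Aspergillus, and some make toxins or trigger allergies. Borrow a class II biosafety cabinet, keep plates closed outside it, and autoclave the waste.

For each litre, autoclave 15 g agar in 800 ml water at 121 °C for 15 minutes. Dissolve 20 g milk powder, which must be skimmed, in 200 ml water and autoclave separately at 115 °C for 10 minutes to limit browning. Mix at about 50 °C and pour 20 ml per sterile 90 mm Petri dish. Two litres covers duplicates with spares.

Using a sterile loop, stir a few spores into 0.5 ml sterile 0.2% agar containing 0.05% Tween 80, then spot 2 µl in the centre of a plate, one mould per plate. This stops dry spores scattering into stray colonies, though a damp sterile toothpick will do. Leave one plate uninoculated, and spot another with trypsin or biological laundry detergent solution to see what a positive looks like.

Incubate at 25 °C in loosely closed bags. On days three, five and seven, view from underneath against a dark background, photograph, and measure the colony and clear zone diameters. Their ratio is enough to sort strong from weak. Clearing only beneath the colony still counts, and slow growers deserve 14 days.

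Poor growth isn't a negative result, since some ham moulds need salt or richer food. Retest those with 5% NaCl and 0.1% yeast extract. If the aim is a ham starter, run all 40 with salt too. Acid can also alter the milk's opacity, so flood doubtful plates with 10% trichloroacetic acid at the end: intact casein turns white, while digested zones stay clear.

Try four or five isolates first to get your hand in. If you later need proper numbers, run an azocasein assay on culture supernatants from the best.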